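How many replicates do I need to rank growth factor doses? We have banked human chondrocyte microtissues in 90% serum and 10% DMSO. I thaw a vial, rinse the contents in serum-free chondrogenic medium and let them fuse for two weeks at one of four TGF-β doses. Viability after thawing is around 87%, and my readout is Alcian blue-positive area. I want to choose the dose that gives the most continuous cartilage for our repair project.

Best answer: First remove the DMSO while keeping protein high. Wash each thawed millilitre in 10 mL of warm, DMSO-free medium containing 90% serum. Soak for five minutes each in 50% and 10% serum, then go serum-free.

Your current rinse can kill surface cells, presumably through oncotic shock, although that mechanism is unproven. Those surfaces become persistent, glycosaminoglycan-poor seams even at 87% viability, so you could be ranking doses on damaged joints. Replication cannot fix that. Pilot both washes beside never-frozen microtissues, then estimate replicate numbers from the stepwise group's variability.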